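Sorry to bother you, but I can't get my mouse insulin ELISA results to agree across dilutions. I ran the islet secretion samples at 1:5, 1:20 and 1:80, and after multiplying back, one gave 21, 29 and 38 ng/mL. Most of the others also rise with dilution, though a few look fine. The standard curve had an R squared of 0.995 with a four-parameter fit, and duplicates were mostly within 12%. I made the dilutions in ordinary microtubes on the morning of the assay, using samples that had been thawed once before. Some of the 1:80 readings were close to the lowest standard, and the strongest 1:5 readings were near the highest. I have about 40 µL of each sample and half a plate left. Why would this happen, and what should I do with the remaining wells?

My best bet is that something in the secretion buffer suppresses the signal and gets diluted out. If standards and samples used different diluents, that could contribute too. Use the kit's recommended diluent for both, and dilute until consecutive results agree within about 20%.

Next is error at the curve's ends, which a high R squared can hide. Check whether your standards back-calculate within 20% and whether the worst samples sit at the extremes. If so, try 1/Y² weighting and use only midrange readings. Carryover during serial dilution also gives this pattern, so change tips at every step. Sticking to tubes would usually give the opposite trend, and the earlier thaw wouldn't explain it.

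Spend about 24 wells first, all in duplicate: standards and blank, one bad sample at 1:20 and 1:40, and a midrange standard in diluent with and without 20% secretion buffer, matching your 1:5. Low recovery with buffer confirms interference. If recovery is normal, suspect the curve or pipetting.

Use the rest for standards and priority samples at one validated dilution, probably 1:20 or 1:40. Diluting 5 µL into 95 µL spares your stock. If interference persists, match the buffer content in standards and samples. If wells run short, use your existing 1:20 results for provisional comparisons, without averaging across dilutions.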